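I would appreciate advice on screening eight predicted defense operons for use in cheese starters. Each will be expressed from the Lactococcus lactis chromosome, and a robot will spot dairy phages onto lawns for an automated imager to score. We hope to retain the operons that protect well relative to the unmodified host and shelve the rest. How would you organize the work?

Compare plates with liquid phage multiplication on three pairs before shelving anything. Spots often undersell induced BstA in E. coli, and only testing will show whether your operons share that tendency.

Select one strongly inhibited, one weakly inhibited and one unaffected pair. Divide three independent cultures apiece between plaque counting and broth infections titered at 2 and 4 hours. Express both as fold reductions against the unmodified host. Should broth show distinctly more protection for even one pair, screen everything both ways. If not, keep the robot screen and use broth just for the weak or negative calls that matter most.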